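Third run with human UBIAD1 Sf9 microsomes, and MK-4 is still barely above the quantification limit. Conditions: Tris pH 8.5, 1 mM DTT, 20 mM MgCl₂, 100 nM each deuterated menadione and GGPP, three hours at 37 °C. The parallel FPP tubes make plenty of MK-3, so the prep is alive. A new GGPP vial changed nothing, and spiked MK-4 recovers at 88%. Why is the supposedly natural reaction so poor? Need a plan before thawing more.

My best bet is the 20 mM MgCl₂. In human UBIAD1 microsomes, added magnesium suppresses MK-4 formation from GGPP but stimulates the FPP reaction, so your buffer favours MK-3 and a new vial would fail just like the old one. The mechanism is unsettled and the effect varies between preparations, so check it in yours.

I would consider three causes, in this order:

1. Magnesium is suppressing the reaction. Leave MgCl₂ out of the GGPP tubes and keep it for FPP.
2. Too little donor is available. Prenyltransferase assays commonly use micromolar donor, so try 5 µM. GGPP also sticks to plastic and forms poorly soluble magnesium salts, so make dilutions in the supplier's solvent, and add it last, after the microsomes, keeping solvent at 1% or less.
3. Microsomal phosphatases are consuming GGPP during the three hours. Use a shorter incubation, less protein and more donor.

One thaw should separate these. Run duplicates with 0, 0.1, 1, 5 and 20 mM added MgCl₂, each at 100 nM and 5 µM GGPP, for one hour. Include 100 nM FPP at 0, 1 and 20 mM magnesium, a no-donor blank, and your original conditions stopped at one and three hours. Keep menadione unchanged and leave out EDTA, since the enzyme may need the trace metal that the microsomes supply.

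If lowering magnesium raises MK-4 while MK-3 falls, you have your answer. If only extra GGPP helps, donor supply was limiting. An early plateau suggests donor loss, which you can confirm by giving one extra tube fresh GGPP at one hour. Take the best condition forward and raise menadione to 1 µM if you need more signal.

If nothing helps, recheck the pH optimum, then try CHAPS at 0.05 to 0.1% to improve delivery, with an FPP control to catch inactivation. The fallback is feeding about 1 µM deuterated menadione to intact UBIAD1-expressing HEK293 cells, which supply their own GGPP.

Before thawing, check that MK-3 is quantified against its own standard, because different MS responses could exaggerate the gap.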